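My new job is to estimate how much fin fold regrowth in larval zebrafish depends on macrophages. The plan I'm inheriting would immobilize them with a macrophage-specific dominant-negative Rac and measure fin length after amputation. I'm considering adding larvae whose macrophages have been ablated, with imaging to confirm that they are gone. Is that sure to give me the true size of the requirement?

No, it isn't. Ablation takes away every macrophage function together and may have side effects of its own, so I can't assume the estimate is unbiased.

I still need that group. Without it, I can't separate the lack of macrophages at the wound from the effects of stalled cells secreting and signaling elsewhere. In fly embryos, hemocytes trapped by dominant-negative Rac can impair nerve cord shortening more than removal does. That isn't established for fish fins, so I'll treat it as a risk. A block could also understate the requirement if a macrophage product still diffuses to the fin.

I'll image about ten age-matched larvae each from control, immobilized and ablated groups, checking the whole body for macrophages and scoring regrowth and damage, especially wherever stalled cells collect. If the two treatments agree, either serves for regrowth. If ablation is worse, I'll look for cells escaping the block, action at a distance or harm from the ablation itself. If immobilization is worse, I'll base my estimate on the ablated larvae.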